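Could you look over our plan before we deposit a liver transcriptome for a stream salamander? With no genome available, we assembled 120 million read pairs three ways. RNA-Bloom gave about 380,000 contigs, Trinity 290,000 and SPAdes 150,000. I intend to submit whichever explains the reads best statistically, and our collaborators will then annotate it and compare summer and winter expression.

I would broaden the test before you deposit anything. The usual likelihood-based score, RSEM-EVAL, tends to reward the most complete assembly even when it carries many duplicate or misjoined contigs. Its size penalty will not reliably protect you. TransRate may order your candidates the other way, since it values accuracy and economy but is lenient about broken transcripts. Neither is an impartial referee. Not every group sees this conflict, so compare both rankings yourself, using one read set and a shared 200-base minimum.

Next, make a table of the four BUSCO fractions, TransRate's uncovered-base fraction, and the number of known amphibian proteins almost fully covered by one contig. This table should resolve any disagreement. Reject assemblies with clearly poor full-length recovery. Where completeness is close, prefer fewer duplicated BUSCOs and less uncovered sequence.

Should only the redundant assemblies pass, cluster them and rebuild the table. A worse RSEM-EVAL value is acceptable if duplicates disappear and whole genes stay. Finally, review contigs matching unrelated proteins, and include both scores and your rationale with the deposit.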